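An analysis that treats every departure from normal as a discovery will also collect its own noise. Crystallographers, for example, detect bound molecules as density that differs from the average of many crystals. Floppy protein loops also differ, and can swamp real binding. Crystals soaked in solvent alone expose the problem, because they should have no hits.

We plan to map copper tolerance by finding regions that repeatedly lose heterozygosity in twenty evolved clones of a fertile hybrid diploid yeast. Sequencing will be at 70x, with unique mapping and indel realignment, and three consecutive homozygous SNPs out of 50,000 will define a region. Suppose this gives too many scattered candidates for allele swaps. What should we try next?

Here too, a wide search accepts small deviations without measuring how often they arise by mistake, so errors may crowd the shortlist.

| Crystal screen | Yeast map |
|---|---|
| Many sites with nothing bound | Many markers still heterozygous |
| Loop mistaken for a ligand | Miscalled run mistaken for a tract |
| Solvent-only crystals test the calls | Haploid spores test the calls |

Allele swaps could be wasted on regions that never changed. Crystallographers can often steady their loops with a cofactor, but the noise here probably arises in diploid genotyping, and the remedy is to demand more evidence.

Tracts supported by under ten SNPs, particularly two or three, can be spurious despite 70x coverage and careful alignment. Rebuild the map from runs of ten or more. Then sequence a complete tetrad from each of several clones, and set the final cutoff where all tested tracts of that SNP count or higher segregate 4:0. Admit a shorter candidate only after confirmation by spores or Sanger sequencing.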